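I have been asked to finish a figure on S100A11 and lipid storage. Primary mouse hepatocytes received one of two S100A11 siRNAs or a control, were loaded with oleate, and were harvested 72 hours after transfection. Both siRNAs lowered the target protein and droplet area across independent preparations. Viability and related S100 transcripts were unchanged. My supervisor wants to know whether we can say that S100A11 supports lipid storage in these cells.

My first thought is whether the specificity checks are enough. When S100A11 is suppressed in mouse liver for a month or more, S100A10 protein can drop even though its mRNA holds steady. In that setting I would blot the treated livers and, if it had dropped, add an S100A10-only knockdown group. The evidence for the drop is narrow, and labs report opposite effects of S100A10 loss on liver fat, so anyone doing that work should check their own model.

These samples, though, are cultured hepatocytes harvested at 72 hours. The secondary loss is associated with sustained knockdown in the animal, and a few days of siRNA in a dish leaves S100A10 protein intact. I have no reason to add another knockdown group here.

The ordinary controls apply. The target protein is down, two separate siRNAs agree, and the cells are healthy. I will calculate droplet area per cell, average it within each preparation, and compare each siRNA with its matched control, using preparations as replicates. Then I will write that S100A11 supports lipid storage in oleate-loaded hepatocytes under these conditions.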